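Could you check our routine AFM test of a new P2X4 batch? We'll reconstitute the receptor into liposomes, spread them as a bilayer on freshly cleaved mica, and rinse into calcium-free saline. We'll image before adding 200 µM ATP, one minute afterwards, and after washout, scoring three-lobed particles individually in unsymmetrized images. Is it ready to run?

Processing can manufacture three lobes, but you impose no symmetry, so that worry doesn't arise.

Whenever a molecule must change shape on a support, I also ask what holds it there, since a strong adhesive may hamper its motion or soak up its ligand. That is probably why P2X4 on poly-D-lysine needs 1 mM ATP and minutes, and why isolated receptors are better filmed loosely adsorbed on KCl-treated mica and then averaged.

Both explanations require the sticky, positive coating, and your preparation has none. The receptors are held by lipid around their membrane-spanning parts. In a supported bilayer, most P2X4 particles are three-lobed after a minute in 200 µM ATP, so your dose and timing make a fair test of the batch. Run it as written.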